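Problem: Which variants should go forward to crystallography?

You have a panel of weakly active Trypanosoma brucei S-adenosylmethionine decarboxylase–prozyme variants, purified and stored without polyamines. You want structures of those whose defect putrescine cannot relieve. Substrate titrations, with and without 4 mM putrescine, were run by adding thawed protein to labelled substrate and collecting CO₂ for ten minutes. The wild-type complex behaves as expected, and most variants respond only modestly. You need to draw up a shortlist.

Repeat the titrations after preincubating both arms for two hours at 37°C, and choose from those results. Putrescine appears to activate this enzyme slowly even at 4 mM, so a variant that can be rescued may look unresponsive in an immediate assay. The wild-type complex offers no reassurance, because it barely responds even with ample time. Some impaired complexes can gain roughly 20- to 40-fold in kcat/Km. The size of the timing bias is unreported, so you cannot simply rescale your existing values.

1. Dilute each complex, without substrate, in 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Begin near 50 nM for wild type. Weak variants may require up to 15 µM.
2. Divide each sample, giving one part 4 mM putrescine and the other buffer.
3. Cap the tubes and leave both parts at 37°C for two hours. This is the essential change.
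4. Initiate each reaction with a small volume of prewarmed labelled substrate, holding putrescine constant across the titration. Seal immediately with the CO₂ trap in position.
5. Stop with acid within the linear range, count the trapped label and subtract blanks.
6. Fit rate against substrate concentration to obtain kcat/Km for each arm, and divide the putrescine value by the control value.
7. Before calling a variant unresponsive, assay both arms after 0, 30, 60, 120 and 180 minutes of preincubation. The two-hour condition rests on limited evidence, and variants may differ. Allow longer if the stimulated rate is still climbing.
8. Inspect the putrescine-free rates. Warming reportedly leaves basal activity intact, but an unstable variant could decay and give an inflated ratio. Shorten its incubation in both arms if so.

Shortlist the stable variants whose plateau kcat/Km shows little stimulation and remains well below that of wild type.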